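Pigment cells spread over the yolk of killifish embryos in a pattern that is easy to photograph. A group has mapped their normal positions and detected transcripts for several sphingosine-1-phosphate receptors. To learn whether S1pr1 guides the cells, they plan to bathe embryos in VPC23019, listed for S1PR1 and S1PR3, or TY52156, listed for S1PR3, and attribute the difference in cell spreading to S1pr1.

The listed targets are mammalian, but the receptors in the dish belong to a fish. A bath treatment's effect depends on how much drug enters and which native receptors it inhibits at that level, and the label establishes neither.

Subtraction isolates S1pr1 only if the drugs differ by that receptor alone. In zebrafish, 50 µM VPC23019 apparently inhibits S1pr1, S1pr2, S1pr3a and S1pr5a, whereas 100 µM TY52156 selectively inhibits S1pr1. Subtracting would cancel the very receptor of interest. A drug can also seem inert, as 50 µM JTE013 does against zebrafish S1pr2 overexpression. These profiles are tentative and cannot stand in for killifish data.

We therefore need a phenotype whose cause is known. Injecting one killifish receptor's mRNA at the one-cell stage supplies it, provided a reproducible defect follows. Blocking that receptor should make the defect rarer, so for every receptor, drug and dose we calculate:

Rescue = fraction affected in vehicle − fraction affected in drug.

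It follows that the group should choose a condition giving clear rescue for S1pr1 only, then verify any pigment result by knockout.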